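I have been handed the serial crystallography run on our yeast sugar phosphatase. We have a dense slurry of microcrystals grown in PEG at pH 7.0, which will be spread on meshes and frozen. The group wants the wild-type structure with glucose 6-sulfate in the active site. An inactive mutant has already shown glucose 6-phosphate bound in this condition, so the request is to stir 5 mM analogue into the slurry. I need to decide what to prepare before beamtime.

A rushed run could merge thousands of images into an empty site, and I would wrongly report that the analogue cannot bind. The mutant is no guarantee. Sulfate esters stay ionized where phosphates can accept protons, so neighboring carboxylates may need protonating instead. Potency can shift about a hundredfold across 2.5 pH units, however small the crystals are.

My first job is therefore to measure IC50 at fixed substrate, from pH 7.0 to well past the activity optimum. With Km at each pH, competitive inhibition gives Ki = IC50/(1 + [S]/Km). At ligand concentration [L], occupancy is at best [L]/([L] + Ki).

I will then settle the slurry and exchange it into fresh, concentrated buffer at the most inhibitory pH it survives, with PEG and nearly saturating analogue. The cryoprotectant must match in pH, buffer and ligand. If a test mesh diffracts poorly, I will make the exchange gradually.

The precedent for this is slim, so my own curves decide whether to move at all. I will claim a complex only if omit density covers the sugar as well as its sulfate.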